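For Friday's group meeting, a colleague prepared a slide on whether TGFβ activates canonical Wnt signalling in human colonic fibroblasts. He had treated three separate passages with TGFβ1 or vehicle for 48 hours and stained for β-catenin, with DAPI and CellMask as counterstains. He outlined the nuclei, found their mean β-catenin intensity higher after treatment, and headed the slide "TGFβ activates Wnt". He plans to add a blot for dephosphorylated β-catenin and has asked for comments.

**Review:** The heading goes beyond the measurement. Nuclei also brighten when the entire fibroblast gains β-catenin, which TGFβ can cause without turning on canonical transcription. The planned blot cannot settle this, because the dephosphorylated pool can grow with the rest.

The essential fix is to measure the cytoplasm too. He should remove each DAPI outline from its CellMask outline, obtain both compartments' backgrounds from secondary-only cells, and compute **(nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background)** for every cell. He should then compare one summary per condition, paired by passage, and show both intensities alongside. If TGFβ changed spreading, he should check that a perinuclear ring agrees.

APC knockdown, run against non-targeting siRNA, should raise the ratio and show what activation looks like. If TGFβ brightens both compartments but the ratio holds or slips, the heading should read "β-catenin accumulates without nuclear enrichment".

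Experience elsewhere is mixed, and TGFβ may activate the pathway in some cells, so he should measure AXIN2 under matched serum conditions before settling on either heading.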